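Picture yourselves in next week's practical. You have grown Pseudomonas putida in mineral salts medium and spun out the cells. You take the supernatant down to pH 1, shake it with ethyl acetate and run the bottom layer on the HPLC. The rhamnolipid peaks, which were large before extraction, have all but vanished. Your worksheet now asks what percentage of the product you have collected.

You can't answer yet. Half of it could be caught in the interphase, that cloudy band between the liquids. Excess acid thickens the band, and so does too little. So assay the ethyl acetate itself, multiply by its measured volume, and divide by the mass you started with. That is your recovery. Next time, stop at pH 3, where the band should be slight, and come back with NaOH before adding solvent if you overshoot. We don't know the optimum precisely, so try neighboring values and see which delivers most into the solvent.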